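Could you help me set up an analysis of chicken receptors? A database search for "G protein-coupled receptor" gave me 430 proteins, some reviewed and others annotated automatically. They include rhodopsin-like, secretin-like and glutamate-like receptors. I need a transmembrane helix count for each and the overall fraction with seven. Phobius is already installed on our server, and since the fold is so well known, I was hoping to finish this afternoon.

Keep Phobius as one candidate, but spend your first effort testing it. Published accuracy comes from sets with redundant sequences removed. Among your related receptors, one weakness can recur so often that a respected tool miscounts a third or even half of them. Knowing the fold does not prevent this, and neither does using profiles.

1. Read the curated annotations and estimate how many entries ought to have seven helices. Your search probably also caught proteins such as receptor kinases.
2. Cut off transit and signal peptides. Wherever you remove a signal peptide, force the new N-terminus to be non-cytosolic.
3. Run several algorithms, such as Phobius, PRODIV, SCAMPI-MSA, HMMTOP and TMHMM. Score each on well-characterized receptors from all three of your classes, processed exactly like the rest.
4. Borrow experimental topology from homologs that exceed 40% identity and 80% of your query's length, provided the alignment covers all helices.
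5. Give each predictor its per-protein accuracy, from 0 to 1, as a weight, and give experimental evidence about 20. For each residue, add the weights backing a label and divide by the total weight. Feed these supports into a topology hidden Markov model as constraints, and count the helices on its best path.
6. Average the posterior probabilities of the labels along that path to get a reliability. Try 0.85 as a threshold, then adjust it using your known receptors.
7. Examine anything with low reliability, divided votes or a count other than seven before calling it unusual.

Do not substitute someone else's ranking for step 3. Findings rest on older versions and conflict between labs, with even the order of HMMTOP and TMHMM reversing without explanation, so see what holds for your sequences. If you only need a descriptive figure today, use curated counts where available and mention that many are predicted.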